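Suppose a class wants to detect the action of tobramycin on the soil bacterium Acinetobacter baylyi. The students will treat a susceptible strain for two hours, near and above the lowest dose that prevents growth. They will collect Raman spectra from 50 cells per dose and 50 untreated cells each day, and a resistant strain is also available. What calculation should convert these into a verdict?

Cells in one culture need not shift together. In a susceptible laboratory E. coli strain, tobramycin's relative gentamicin displaces some spectra one way, some oppositely and some not at all.

Let fractions p and q shift by +a and −b along one spectral direction. The mean change is pa − qb, whereas the mean distance moved is pa + qb. Opposition shrinks the first, and unchanged cells shrink both. If Acinetobacter follows this pattern, averaging will hide part of its response.

We must therefore see the signs before summing. Remove background, normalise, subtract the same-day control mean, and plot treated and untreated cells on two principal components for each dose and day. A single tail with a clear mean supports averaging. Two tails suggest converting either sign into "effect" before combining cells. Try a radial-kernel support vector machine, a classifier allowing curved boundaries, trained on full spectra of inhibited and untreated cells. Call a response when over half the new cells receive that label.

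A student asks, "Will that definitely work for our bacterium?"

No. It is workable in that E. coli strain, without a demonstrated edge even there. Run both calculations on fresh days with both strains, and choose the one that makes fewer wrong calls.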